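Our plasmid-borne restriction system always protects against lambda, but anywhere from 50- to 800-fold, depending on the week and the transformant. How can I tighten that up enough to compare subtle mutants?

The likeliest cause is variable expression from copy number and growth state, followed by inactive plasmid variants and noisy plaque counts. I'd standardise as follows.

1. Use three or four fresh transformants of sequence-verified plasmid per construct, ideally on a low-copy backbone in a recA host lacking its own restriction systems.
2. Grow under selection to an OD600 of 0.5 in LB with 0.2% maltose and 10 mM MgSO4. Keep temperature, adsorption time and plate age constant, and replace ampicillin with carbenicillin if applicable.
3. Use one lambda vir stock grown on a host lacking your methyltransferase, since modified phage escape restriction.
4. Count whole plates with 100 to 300 plaques, because ten plaques in a spot carry about 30% sampling error.
5. Run wild type and empty vector every time. Compare log efficiency of plating with the same day's wild type across at least three days.

To locate the noise first, assay four wild-type transformants in duplicate on two days. Shared shifts implicate conditions, disagreeing duplicates implicate plating, and consistently odd clones need sequencing.

If clones still vary, integrate the system at single copy. For differences below twofold, try mixing distinguishably marked modified and unmodified lambda, which gives every plate an internal control.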